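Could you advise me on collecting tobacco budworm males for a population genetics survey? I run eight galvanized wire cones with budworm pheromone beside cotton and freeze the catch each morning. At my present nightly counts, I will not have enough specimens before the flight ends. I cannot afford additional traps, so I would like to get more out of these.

Try making the traps brighter. In the related corn earworm, males seem guided by contrast with foliage as well as odor, and gray cones catch fewer than whitened ones, by a margin that varies widely. That may not hold for budworm, so test it first. Sheathe the cones and collectors of four traps in white cheesecloth, with entrances and funnels unobstructed. Match each with an unaltered trap, use one lure batch, and switch places daily. Compare raw counts and each trap's fraction of its pair's nightly catch. Convert the rest only if the cloth consistently wins.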